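An early sign of success overstates the outcome whenever a harder requirement still lies ahead.

Stem cells steered toward heart valve lining with the factors VEGF, BMP4 and TGFβ1 can carry the correct markers when treatment ends. Within days they may drift unprompted toward a connective-tissue state, probably because the last two factors encourage that change.

Likewise, a urea crystal modelled with automatically generated LigParGen parameters has nearly the right dimensions after energy minimization. Given thermal motion, it loses its order, probably through excessive charges. The mechanisms are unrelated, but each system passes inspection before facing the condition that defeats it.

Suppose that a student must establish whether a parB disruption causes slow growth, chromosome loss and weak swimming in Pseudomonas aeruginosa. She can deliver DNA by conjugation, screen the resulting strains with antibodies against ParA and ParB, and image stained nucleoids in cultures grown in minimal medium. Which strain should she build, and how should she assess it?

Her antibody screen is another early inspection. It matches the marker stain and the minimized crystal, whereas delivering a chromosome to each daughter is the trial still to come. Relying on it would overestimate rescue, and lingering defects might then seem unrelated to parB.

Analogy cannot say which construction will fail. It is a particular, sparsely documented fact that a single-crossover integrant can have apparently wild-type ParA and ParB without recovering segregation or motility. Subtle imbalance may be responsible, but the cause is unknown.

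She should therefore plan to rebuild the native locus, treating the integrant as an intermediate. With sacB on the vector, she selects a second crossover, then confirms loss of vector, duplication and mutant allele by PCR and sequencing. She compares revertant, integrant, mutant and wild type in one medium at one growth phase, scoring growth and swimming separately. A claim of fully restored segregation needs at least 5,000 cells, among which finding no anucleate cell gives a 95% upper bound of about 0.06%.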